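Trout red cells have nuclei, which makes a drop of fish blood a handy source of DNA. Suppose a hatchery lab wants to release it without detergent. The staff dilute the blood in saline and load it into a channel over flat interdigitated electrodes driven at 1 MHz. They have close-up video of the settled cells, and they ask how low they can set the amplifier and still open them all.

Settled cells can't tell them. In saline at this frequency, negative dielectrophoresis parks cells on the electrode centres, where the field is weak, and they can outlast a voltage that would lyse them if they were swept across the edges. So keep the blood flowing and film both ends. Start high, wait several transit times, and lower the voltage between short, cool runs. You want the lowest setting at which cells enter but neither emerge nor collect inside. Find it afresh at each flow speed, since a quicker passage demands more voltage.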